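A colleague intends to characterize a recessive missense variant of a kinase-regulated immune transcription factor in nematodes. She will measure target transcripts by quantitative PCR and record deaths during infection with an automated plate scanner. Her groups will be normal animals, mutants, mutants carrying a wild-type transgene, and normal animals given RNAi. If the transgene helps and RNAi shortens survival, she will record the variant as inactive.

The design lacks its most informative group, which is the mutant given RNAi. A variant that actively represses targets can be recessive, respond to a transgene and die early just as knocked-down normal animals do. Neither instrument resolves that ambiguity.

She should run RNAi and empty vector in both backgrounds and analyze transcripts separately from deaths. Rising transcripts in the mutant would implicate its protein, while unchanged ones call for confirming depletion. She should also include nulls, infected and uninfected, to learn the factor's normal role. Approve the plan with those additions, and accept "inactive" only if verified knockdown gives no reversal and the variant is no worse than the nulls.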